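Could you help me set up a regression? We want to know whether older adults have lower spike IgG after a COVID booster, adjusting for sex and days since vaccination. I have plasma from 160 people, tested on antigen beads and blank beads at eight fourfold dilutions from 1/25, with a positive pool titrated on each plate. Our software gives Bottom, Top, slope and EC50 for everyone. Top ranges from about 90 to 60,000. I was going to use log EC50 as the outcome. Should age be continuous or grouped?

Your Top values span nearly three orders of magnitude, and that matters more than how you code age. EC50 describes where each person's curve reaches its own halfway point. It is a reasonable measure of level when curves share a plateau, but here it discards a large difference between people. If age mainly lowers curve height, your regression could miss the effect entirely. Settle the outcome first.

1. Plot the raw titrations together, without converting them to percent of maximum. Confirm that the spread in Top appears in the readings and is not just extrapolation. Do not constrain Top to one value.
2. Subtract the blank-bead signal in each well. Calculate area under the curve (AUC) by averaging each neighboring pair of net signals, multiplying by log10(4), and adding the seven results. Use the same range for everyone.
3. Calculate log(antigen / blank) at 1/100 as a second candidate, and check its repeatability. A reading near a person's own plateau is still informative. If the strongest plasmas all meet at one bead or detector limit, dilute them further.
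4. Examine the pool curves for plate drift, especially if ages were unevenly distributed across plates.
5. Send a subset covering weak to strong responses for an independent quantitative assay. Calculate its Spearman correlation with AUC, the 1/100 ratio and EC50, and inspect the plots for flattening at the high end. The evidence favoring height is limited and the cause of unequal plateaus is unsettled, so make this check before looking at age effects.
6. Regress the validated readout on continuous age, sex, days since vaccination and plate, then check the residuals. If the single dilution matches AUC, later batches will not need titration.

Describe the result as an age association with a semiquantitative antibody score. A halving of signal need not mean a halving of IgG concentration.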